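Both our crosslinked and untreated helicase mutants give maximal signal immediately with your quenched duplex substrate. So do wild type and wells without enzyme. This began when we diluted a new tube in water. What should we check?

The duplex has most likely come apart in the water. Without salt, short strands separate readily at low concentration, freeing the fluorophore from its quencher. Full signal without enzyme points away from your proteins.

Dilute some original stock into 10 mM Tris, pH 7.5 to 8, with 100 mM NaCl, and read it beside the water dilution, buffer alone and any old substrate. Also add that salt and buffer to some of the water dilution, heat to 90 °C for two minutes, and cool over an hour or more.

- If the fresh dilution or reannealed sample is quenched, water was the cause. Anneal at 1 µM or above and keep salt in all dilutions.
- If both stay bright, the new tube may be unannealed or short of quencher strand. Reanneal with a 1.2 to 1.5-fold excess of that strand.
- If even the old substrate reads maximal, check for detector saturation and lower the gain.
- If extra quencher doesn't help, run native and denaturing gels to check pairing and degradation. Replace the tube, and the water too if you see fragments.

Before using more enzyme, confirm a low, flat baseline for ten minutes, with the fluorescent strand alone as your maximum. Add any trap strand only after annealing, since it prevents separated strands from pairing again.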